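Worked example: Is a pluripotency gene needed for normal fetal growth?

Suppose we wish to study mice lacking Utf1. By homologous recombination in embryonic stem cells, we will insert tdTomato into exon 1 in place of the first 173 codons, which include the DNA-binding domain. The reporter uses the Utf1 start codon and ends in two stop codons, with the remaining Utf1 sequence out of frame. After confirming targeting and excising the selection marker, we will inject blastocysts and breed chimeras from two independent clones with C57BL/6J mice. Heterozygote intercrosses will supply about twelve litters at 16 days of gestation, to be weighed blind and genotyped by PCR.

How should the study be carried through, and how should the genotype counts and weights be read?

Since part of the coding sequence remains, it is worth asking whether the allele could still make useful Utf1. Translation begins in tdTomato and meets two stop codons, and any rare readthrough would enter the wrong frame. Reinitiation after such a long reading frame is inefficient, and even a fragment made that way would lack the DNA-binding domain. To mask a phenotype, it would have to be both reasonably abundant and functional without that domain, which is very unlikely. You can treat the allele as a null.

Linked stem cell alleles or mutations acquired in culture could also affect growth. Agreement between your two independent clones makes a clone-specific mutation improbable, and marker excision removes the usual source of interference with neighbouring genes. Shared flanking DNA remains, but it is an unlikely explanation for a substantial deficit and would mainly warrant backcrossing if the effect were small.

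Go ahead as planned, using timed matings and a PCR that distinguishes both alleles. Record resorptions, sex, developmental stage, and fetal and placental weights. Twelve litters should give roughly 80 to 100 fetuses, including 20 to 25 homozygotes if all survive. Test the counts against 1:2:1. A clear shortage, especially with excess resorptions, indicates earlier loss and means the weights describe survivors only. A normal ratio supports survival to day 16, although it could hide modest losses and says nothing about survival after birth. Compare weights among littermates, with litter included in the model and heterozygotes kept separate. Lighter homozygotes in both lines would show that Utf1 is needed for normal fetal growth, whether it acts in the fetus or through the placenta. Similar weights with a narrow confidence interval would show that it is largely dispensable for growth to this stage on this background.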